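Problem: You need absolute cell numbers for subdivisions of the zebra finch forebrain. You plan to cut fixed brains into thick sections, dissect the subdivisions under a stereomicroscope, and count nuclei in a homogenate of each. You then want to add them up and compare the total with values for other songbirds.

A quick sum could make finches seem to have fewer cells than they do. Sectioned, dissected mouse cortex totals roughly a quarter to a third below its intact counterpart, and recovery in birds needs its own measurement. Count one side of each forebrain whole. Sum the other side's subdivisions, including fiber tracts and scraps within identical boundaries. Only if a gap consistently remains, try multiplying each subdivision by that bird's whole count divided by its matched sum. Without this control, leave the counts unscaled and state that they may be low.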